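An extra FRET population when protein meets DNA origami

In single-molecule FRET measurements of protein-induced bending on a DNA origami force clamp, promoter DNA without protein gives one low-FRET peak that matches the free duplex. Adding human TATA-binding protein (TBP) produces a bent population, and on the adenovirus major late promoter (AdMLP), zero-force origami and free duplex bend similarly. It is natural to conclude that the carrier is neutral and that every new peak is a bending state.

However, extra density appears at a FRET efficiency (E) of about 0.4–0.5 when protein and origami are both present, and it is absent from the free duplex with protein. A protein-free control cannot reveal it. This density is less firmly documented than the main peaks. It appears in confocal measurements of diffusing clamps labelled with ATTO 532 and ATTO 647N, on AdMLP and U6 promoters at 0–6.6 pN, with TBP alone or with TFIIA, TFIIB, Brf2 or Brf2/Bdp1. Don't assume that other origami designs, dyes, proteins or immobilised molecules are free of it.

How protein and origami together produce it is unknown. It may be an artefact of the construct, unrelated to bending, although a real, partly bent complex favoured on origami isn't excluded.

Before interpreting a middle population, measure the same labelled promoter as a free duplex, with and without protein. Absence from the duplex shows that the population depends on the origami construct.

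Never discard a peak for its position alone. With 20 nM TBP alone, the bent U6 promoter lies near E = 0.4, right beside the extra density. That population shrinks at higher force and moves to high FRET with Brf2, and it should still be counted as bent.

A workable way to handle the extra density is to fit protein-free histograms with one Gaussian and protein-containing histograms with three: unbent, bent and a middle component of fixed area.

Presence in every condition does not establish constant size, and fixing an area that really varies could bias the bent fractions. Check by refitting your existing replicates with the middle component omitted, fixed and free, using conditions with well-separated outer peaks that span low to high bent fractions. Look for a free area that stays constant within replicate error and conclusions that agree across fits.

When the middle density is absent from the duplex with protein and steady across forces, sequences and proteins on origami, fit and report it as a fixed-area nuisance component, without assigning it to a bending state.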